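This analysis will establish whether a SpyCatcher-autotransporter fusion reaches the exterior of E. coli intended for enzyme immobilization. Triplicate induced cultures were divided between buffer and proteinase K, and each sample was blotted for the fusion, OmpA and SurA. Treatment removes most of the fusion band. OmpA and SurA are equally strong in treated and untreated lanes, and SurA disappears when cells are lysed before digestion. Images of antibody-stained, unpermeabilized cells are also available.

Fusion loss overstates display when a construct makes the envelope leaky, which shows up as loss of soluble periplasmic protein even while OmpA persists. Here SurA is digestible yet fully retained in the expressing cells, so the protease stayed outside and the conventional reading applies.

We will divide treated by untreated fusion intensity for each culture and report one minus that ratio as the accessible fraction, with its mean and spread. No leakage adjustment is needed. We will describe the values as semi-quantitative and present the staining images alongside them.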